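Suppressing an activity seldom abolishes it, and what remains is easily credited to another source. In mouse reporter assays, heat and an inhibitor are used to silence native phosphatases so that only an introduced one is measured. Kidney can retain high activity from an unknown enzyme, which makes a tissue-specific promoter appear active there.

In flies, a repressor stabilised by trimethoprim is supposed to hold gene knockdown off until adulthood. At 25°C enough escapes to harm development, and the harm is read as adult degeneration. Because reporters can miss the leak, it must be sought in the knockdown's own effects. Both methods assume a zero that needs measuring.

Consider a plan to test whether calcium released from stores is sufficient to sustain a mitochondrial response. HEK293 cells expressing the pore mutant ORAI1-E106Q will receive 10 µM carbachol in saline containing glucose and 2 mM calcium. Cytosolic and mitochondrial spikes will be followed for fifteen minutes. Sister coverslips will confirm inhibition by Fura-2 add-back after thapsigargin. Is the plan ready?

A claim that one source suffices depends on the other being truly shut, since any leak is added to the first source's account. Entry through the inhibited channels corresponds to the surviving kidney enzyme, while the add-back resembles the fly reporter that misses a consequential leak. If outside calcium keeps restocking the stores, mitochondrial spikes will continue, and the stores will seem more self-sufficient than they are.

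The plan needs another control, because a flat add-back does not demonstrate complete block. E106Q largely halts oscillations in HSG salivary cells, but in HEK293 they can persist, probably on influx below the dye's detection limit. Record control, mutant and ORAI triple-knockout cells side by side in the same saline, and treat further mutant coverslips with 5 µM Gd3+. Compare spike frequency and response types, and credit to stores alone only the mitochondrial response that survives knockout or Gd3+.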